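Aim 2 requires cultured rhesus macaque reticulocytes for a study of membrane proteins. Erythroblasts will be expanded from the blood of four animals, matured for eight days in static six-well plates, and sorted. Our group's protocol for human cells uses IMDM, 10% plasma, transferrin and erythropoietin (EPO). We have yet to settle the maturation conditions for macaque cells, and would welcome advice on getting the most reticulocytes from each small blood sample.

The natural starting point is an inherited recipe, and people adapting a recipe usually adjust the additives while accepting the liquid that they go into. If that liquid restricts the cells, the adjustments merely find the best result under the restriction. The remaining shortfall then gets blamed on whatever is new.

What is new here is the species. You could decide that macaque cells enucleate poorly, and draw more blood than you need. With primary human erythroblasts, IMDM is itself limiting, and 10% plasma doesn't compensate. Human plasma-like medium (HPLM) raises day 8 enucleation from roughly 20–30% to over half, and increases cell numbers. That finding rests on one laboratory's work and its cause is unknown, so for macaques it is only a suspicion.

Please begin the aim by testing it. Divide cells from at least three animals between IMDM and HPLM at equal density. Supplement both with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which suffice for human cells in HPLM, and refresh on days 3 and 6. On day 8, multiply the viable count by the enucleated fraction, divide by the cells seeded, and adopt the base that yields more.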